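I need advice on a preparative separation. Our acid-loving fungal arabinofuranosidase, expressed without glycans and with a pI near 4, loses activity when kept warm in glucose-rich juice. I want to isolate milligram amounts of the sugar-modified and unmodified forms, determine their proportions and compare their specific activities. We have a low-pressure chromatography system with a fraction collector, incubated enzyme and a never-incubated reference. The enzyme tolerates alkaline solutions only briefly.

Separate the forms on boronate resin in 100 mM ammonium acetate with no magnesium, and elute with 400 mM sorbitol. It is tempting to chase yield with the familiar 250 mM buffer and magnesium chloride, but the additional bound material may be unglycated enzyme. That would exaggerate the modified share and dilute any activity difference.

1. Pass both preparations through size exclusion to remove juice sugars and UV-absorbing compounds.
2. Dissolve ammonium acetate at 7.71 g/L and titrate to pH 8.6 with sodium hydroxide. For the eluent, also include sorbitol at 72.9 g/L. Do not protect the enzyme by loading in acid, as you should expect binding to disappear below pH 6.5.
3. Before committing your batch, scout salt levels above and below 100 mM with small, repeated loads of both preparations. Take reference binding as low as you can without making runs erratic. Do this carefully, since the recipe is established only for a single enzyme on an analytical column.
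4. Load at your chosen level, staying within resin capacity. Wash until absorbance settles, then elute. Follow once with stronger sorbitol to see whether anything remained.
5. Collect into tubes containing enough acetic acid to reach the enzyme's preferred pH immediately. Allow for losing perhaps a fifth of the activity anyway, and measure that handling loss with the reference.
6. Strip the resin with 100 mM acetic acid and return it to loading buffer.
7. Using blank-corrected 280 nm areas, take eluted / (eluted + unretained) as the apparent modified share. Record it for the reference too.
8. Have both pools analyzed by intact mass spectrometry. Consider extra salt only if much +162 Da enzyme was missed. Heat-induced variants without sugar, including a −18 Da species, can contaminate the bound pool, and the reference cannot correct for them.
9. Exchange both pools into the same assay buffer and compare activity per milligram.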